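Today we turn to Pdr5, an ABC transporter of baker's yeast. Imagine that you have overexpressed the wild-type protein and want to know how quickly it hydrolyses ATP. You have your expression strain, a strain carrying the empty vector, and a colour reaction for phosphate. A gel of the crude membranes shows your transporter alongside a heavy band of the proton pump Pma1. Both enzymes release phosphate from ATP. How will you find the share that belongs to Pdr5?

Vanadate will not tell you, because it inhibits both. Your best tool is the way you handle the samples. Depriving cells of glucose turns Pma1 down by around 80%, and storing the membranes frozen takes away about half of what survives, even in 20% glycerol. Together, these can leave the pump undetectable, however heavy its band.

First, hold both strains in ice-cold water for an hour, then prepare membranes. Reserve portions for protein assays and gels.

Second, freeze both preparations at −20 °C for the same number of days, and thaw them once. Matching matters because your transporter may lose up to half of its own activity.

Third, check the suppression in the empty-vector membranes, with fresh membranes from unstarved cells as a positive control. Run wells without inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Pma1 activity equals the vanadate-sensitive rate minus the oligomycin-sensitive rate. Expect vanadate to go on inhibiting something after Pma1 has faded, since oligomycin-sensitive ATPases can account for that whole response. This subtraction fails in membranes carrying an oligomycin-resistant transporter variant.

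Fourth, size the reaction. Nanomoles of phosphate equal specific activity times milligrams times minutes. Start with 10 µg for 60 minutes at 30 °C, and use standards from 0 to 100 nmol, several of them below 10.

Fifth, subtract the empty-vector rate from the rate of your identically treated Pdr5 membranes. That is your answer.

Now suppose your neighbour borrows those tubes to study Pma1. She could measure pure background and call it the pump. She needs unstarved cells, an assay on the day of preparation and the oligomycin correction.

These rough losses come from limited evidence on crude membranes at pH 7.5. Purification, storage at −80 °C or an assay near pH 6 may leave much more activity, so test one preparation before and after freezing.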